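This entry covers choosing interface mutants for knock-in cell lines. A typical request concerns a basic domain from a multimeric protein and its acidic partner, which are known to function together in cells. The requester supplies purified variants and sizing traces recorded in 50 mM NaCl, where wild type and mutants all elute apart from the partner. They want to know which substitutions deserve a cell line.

1. Postpone ranking until wild type binds. Salt screening and column dilution can erase a charge-driven interaction, making every variant look alike.

2. Dialyze everything into 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column to match. This step matters most, because even 10 mM NaCl may release most of a complex.

3. Incubate with the smaller partner in twofold molar excess for five minutes on ice. Stop if it precipitates, since aggregates cannot report specific binding.

4. Compare fractions on SDS-PAGE with those of each protein alone. Score only co-elution, because unbound basic protein may vanish onto the resin. Tolerate this, wash with high salt and re-equilibrate fully.

5. Retest wild type at 10, 20, 50 and 150 mM NaCl, because the starting value has limited support.

6. Compare variants by microscale thermophoresis in the 5 mM NaCl buffer plus 0.05% Tween 20. Low salt favors nonspecific association, so a resin-free check is needed.

7. Nominate folded variants that weaken binding. The cell lines will then test whether the contact matters physiologically.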